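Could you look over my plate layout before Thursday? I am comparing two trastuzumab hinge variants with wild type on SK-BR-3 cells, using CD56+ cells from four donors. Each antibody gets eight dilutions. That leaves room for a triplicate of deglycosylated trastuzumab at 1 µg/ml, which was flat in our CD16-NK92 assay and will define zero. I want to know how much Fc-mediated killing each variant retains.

Define zero with effectors plus targets without antibody, and add a plate if necessary to titrate the deglycosylated material. Donor cells are far more sensitive than NK92 cells, so at 1 µg/ml it could produce about 40% of wild-type lysis. Subtracting that would erase real killing.

Run it alongside wild type in every donor, in tenfold steps from 0.0001 to 1,000 ng/ml, expecting a curve roughly 200-fold to the right. Subtract antibody-free lysis from all curves, and call the control silent only at doses where it matches those wells.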